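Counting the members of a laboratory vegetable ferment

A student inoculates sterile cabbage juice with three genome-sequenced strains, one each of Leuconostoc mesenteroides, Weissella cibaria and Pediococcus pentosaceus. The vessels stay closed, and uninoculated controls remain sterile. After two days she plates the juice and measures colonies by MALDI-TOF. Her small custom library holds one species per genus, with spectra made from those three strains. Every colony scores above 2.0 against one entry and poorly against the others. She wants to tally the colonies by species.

A match score measures how closely a colony's protein peaks resemble a stored spectrum, and it makes no comparison with species absent from the library. The rule for reading it follows from that fact.

1. Most peaks come from abundant, conserved proteins, many of them ribosomal. Their masses change slowly as lineages diverge.

2. Distant relatives therefore share fewer peaks and score poorly, whereas sister species may share enough to pass 2.0. The failure of distant relatives does not show that close ones would fail.

3. The software returns the best available entry. An unlisted sister can thus receive its neighbour's name with a convincing score. A PCR may agree for a similar reason, since relatives also share primer sites.

4. This error consequently needs two conditions. A close relative must be a possible occupant of the sample, and the library must lack it. Both can hold for an unknown Streptobacillus from an animal. There one records the genus, then uses nearly complete 16S, a housekeeping gene tree and, if needed, genome identity to reach a species.

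5. In this ferment, the first condition fails. The juice began sterile and received three known strains, each of which supplied its own reference spectrum. The many species missing from the library are also missing from the vessels.

6. The task therefore reduces to distinguishing three known strains from different genera. One strong match and two poor ones accomplish that.

The student should proceed as usual. She checks calibration, assigns each colony to its top match at 2.0 or above, and divides each species' count by the total number identified to obtain its share of the colonies. No further sequencing is needed.

Laboratories have had mixed results on how readily relatives are confused, so separation is best checked locally. Spotting her three stock cultures alongside the colonies provides that check.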